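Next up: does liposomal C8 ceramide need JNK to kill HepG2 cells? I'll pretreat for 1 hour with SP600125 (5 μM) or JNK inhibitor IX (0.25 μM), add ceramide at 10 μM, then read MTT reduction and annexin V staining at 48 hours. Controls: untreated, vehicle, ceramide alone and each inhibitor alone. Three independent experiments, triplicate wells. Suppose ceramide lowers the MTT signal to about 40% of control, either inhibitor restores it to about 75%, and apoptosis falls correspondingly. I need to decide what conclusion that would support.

SP600125 inhibits a number of kinases besides JNK at micromolar concentrations, so rescue with it alone would be weak evidence. Could the protection be off target here? JNK inhibitor IX has a different chemical scaffold and is being used at a twentyfold lower concentration. For JNK to be irrelevant, the two would have to share another target needed for ceramide killing, or happen to give the same degree of protection by separate routes. Either is considerably less likely than both acting on their known common target, especially since ceramide is a familiar activator of JNK. The second inhibitor deals with this concern well enough.

The inhibitor-only wells will show whether either compound shifts MTT reduction by itself. The matching fall in annexin V staining also means that the recovered signal reflects less cell death, which a change in dye metabolism would not explain.

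As for the size of the effect, ceramide removes 60 percentage points of signal, and either inhibitor gives back about 35. That is roughly 60% of the loss prevented. The remainder could reflect incomplete JNK inhibition or JNK-independent toxicity, so I won't describe the requirement as absolute.

If this holds across the three experiments, my conclusion will be that JNK activity contributes substantially to apoptosis induced by liposomal C8 ceramide in HepG2 cells, and is needed for its full killing effect at 10 μM over 48 hours.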